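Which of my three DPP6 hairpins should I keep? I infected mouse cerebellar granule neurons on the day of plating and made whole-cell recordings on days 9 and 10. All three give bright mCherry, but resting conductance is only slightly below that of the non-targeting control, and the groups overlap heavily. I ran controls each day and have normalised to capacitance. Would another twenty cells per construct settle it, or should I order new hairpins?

Keep all three and repeat the comparison on days 14–18 after plating. At days 9–10, granule neurons are still changing electrically. They stabilise at about two weeks, when DPP6 knockdown changes conductance much more, so a good hairpin can look inactive at the age you used. Daily controls and capacitance normalisation cannot supply that missing signal, and twenty more young cells would only measure the small early effect more precisely.

Plan feeding and spare coverslips so that healthy cultures last to day 18, and add preparations if you need more cells. Confirm that controls fire strong trains without sodium channel blockers, and that resting potential and input resistance no longer trend across days. Then interleave all four conditions and measure G = ΔI/ΔV with small steps near rest. Effective hairpins should depolarise cells and lower conductance without changing capacitance, and several may tie near a floor.

The timing comes from one laboratory's qualitative observation, and longer hairpin exposure may contribute. If you have not characterised your cultures, pilot control and knockdown cells around days 10, 14 and 18 before fixing the window.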